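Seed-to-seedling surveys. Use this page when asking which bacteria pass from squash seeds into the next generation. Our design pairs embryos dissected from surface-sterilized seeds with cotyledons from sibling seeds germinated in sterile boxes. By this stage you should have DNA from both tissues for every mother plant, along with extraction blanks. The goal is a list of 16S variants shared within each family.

1. **Test both tissues by sequencing.** Amplify V5–V7 with 799F/1193R to discourage plastid amplification, and gel-purify to exclude the longer mitochondrial fragment. Broad-range primers would bury shared variants under squash reads.
2. **Count reads by origin.** Success is inconsistent among laboratories: a correctly sized band may hold almost no plant DNA or exceed nine-tenths plant.
3. **Block only if host counts remain high.** Target the rRNA gene of each organelle found, since some tissues need one blocker and others two. Make the oligos identical to squash, unlike bacteria and higher-melting than the primers. A 3′ C3 spacer keeps polymerase from extending them.
4. **Block during the first PCR, before host product accumulates.** Start at five to ten times the primer concentration, optimizing with annealing temperature. Still size-select before indexing.
5. **Validate on about three extracts per tissue and a blank.** Compare blocked with unblocked libraries at equal depth, because a suppressed bacterium would look untransmitted.
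6. **Fix one protocol and set depth.** Required filtered reads equal the bacterial depth where rarefaction plateaus divided by the smallest bacterial fraction, since leftover host reads use capacity.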